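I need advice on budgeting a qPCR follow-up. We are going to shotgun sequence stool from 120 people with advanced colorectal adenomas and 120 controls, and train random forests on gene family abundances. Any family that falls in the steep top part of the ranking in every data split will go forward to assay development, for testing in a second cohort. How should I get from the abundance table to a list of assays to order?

Your order depends heavily on the score that ranks the gene families, so settle that first. SHAP is a tempting choice, but in gut shotgun cohorts of this size, your selection rule leaves fewer features with SHAP than with Gini importance. For functional annotations, it often leaves none. The classifiers perform about equally, so you could see a good AUC and wrongly decide that there is nothing consistent to assay.

1. Divide the cohort 80/20 ten times, and train 20 forests on each training portion.
2. Take each family's mean Gini importance across those 20 forests, using `feature_importances_` in scikit-learn.
3. Plot the means from largest to smallest and keep the families above the knee.
4. Before spending money, verify Gini's advantage, because the evidence from different labs is mixed. Calculate SHAP on these same forests, and count the families common to all ten splits under each score, at its own knee and at a shared list length. Make sure Gini's additions are not simply families with many distinct values, which it favors.
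5. Retrain on the retained families and cut again, for no more than five rounds. Store each round's lists and median AUC.
6. Take the round with the best median AUC and compare it with the unpruned model. Families kept in all ten splits are your first assays, and those kept in eight or nine are reserves. Record those kept at least once as well.
7. If only a handful survive, train a forest on just the families dropped since round one. A high held-out AUC means useful signal remains among them, and an earlier round's list is the first thing to try.

More candidates does not mean truer candidates, and your second cohort is what will test them. Provided step 4 does not overturn the choice, budget for the unanimous Gini families, plus a few reserves for failed primer designs.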